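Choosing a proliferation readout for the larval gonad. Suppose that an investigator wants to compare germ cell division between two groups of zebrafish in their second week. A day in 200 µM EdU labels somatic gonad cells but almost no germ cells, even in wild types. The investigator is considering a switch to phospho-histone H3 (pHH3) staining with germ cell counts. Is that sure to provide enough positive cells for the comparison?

Most people would first add more EdU, but that should not be assumed to help. Immersion can leave multiplying germ cells unlabeled beside well-labeled soma. They may incorporate EdU poorly, or the exposure may stall their replication. Without an independent readout, growing populations can be called quiescent.

The switch is the right move, but no, it is not sure to give enough positives. With amplification and nucleus-wide scoring, pHH3 can mark roughly half of wild-type germ cells at 10 days post fertilization (dpf), but far fewer two days earlier, and other protocols may give less. Results differ between labs, so check both assays in your own setup.

1. Expose about ten wild types to your EdU protocol from 10 to 11 dpf, alongside vehicle-only siblings. Stain for EdU, pHH3 and the germ cell marker Vasa.
2. Count germ cells in untreated siblings at 10 and 12 dpf. Rising counts without germ cell labeling show that EdU is missing proliferation.
3. For the comparison itself, use closely age-matched larvae that have never been exposed to EdU. Fix them in 4% paraformaldehyde overnight at 4°C.
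4. Stain for Vasa, and detect pHH3 with an HRP-conjugated secondary and tyramide. Include a no-primary control.
5. Calculate the percentage of Vasa-positive cells with pHH3 throughout the nucleus. This is a relative index, and it measures neither S phase nor a division rate.
6. Follow growth by counting germ cells through whole gonads, in optical sections 5 µm apart, at 8, 10, 12 and 14 dpf.

If germ cells label reliably in the check, keep EdU, reducing the exposure if it lowers their pHH3 signal or numbers. If counts are flat and pHH3 is scarce, the negative may be real, so repeat at a stage with clear growth. If numbers rise while only soma labels, base the comparison on pHH3 and counts.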